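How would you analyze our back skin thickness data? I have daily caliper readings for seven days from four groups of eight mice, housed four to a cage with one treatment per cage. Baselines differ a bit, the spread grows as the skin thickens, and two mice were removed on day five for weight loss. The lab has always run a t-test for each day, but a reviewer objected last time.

I'd fit one linear mixed model to log thickness. Taking logs handles the growing spread, and the model accounts for repeated readings, whereas daily t-tests multiply false positives and treat cagemates as independent.

Use the readings after treatment began as the outcome, with log baseline as a covariate and day as a factor. In R, with lmerTest and unique cage and mouse IDs, that is lmer(log(thickness) ~ log(baseline) + treatment * day + (1|cage) + (1|cage:day) + (1|mouse)). Check the residuals, and add a random slope over time for each mouse if they still fan out. Choose one primary comparison, such as each treatment against control averaged over days, and get it from emmeans with Kenward-Roger degrees of freedom and Dunnett's adjustment. Report ratios with 95% confidence intervals.

Your main limitation is that treatment was assigned by cage, so you have two independent units per group and only about four degrees of freedom for that comparison. Expect wide intervals, and keep cage in the model even if its variance is estimated as zero.

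Keep the two removed mice in up to their last readings, without carrying values forward. The model assumes their removal is explained by the data it contains, which is doubtful if weight loss signals worse disease. State their groups, then rerun once without them and once with pessimistic values to see whether the conclusion holds.

If the model won't converge, or you want something easier to explain, calculate each mouse's mean log change from baseline over the days all mice completed, average by cage, and run an ANOVA on the eight cage means. That is defensible, though it misses late effects. Either way, plot individual trajectories colored by cage.

Next time, mix treatments within cages if they can't transfer by grooming, or house in pairs to get four cages per group from the same mice.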